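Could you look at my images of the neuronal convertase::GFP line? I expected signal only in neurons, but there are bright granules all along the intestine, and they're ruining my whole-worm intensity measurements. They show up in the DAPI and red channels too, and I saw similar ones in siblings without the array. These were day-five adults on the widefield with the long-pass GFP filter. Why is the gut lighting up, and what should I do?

I can't see the images here, but what you describe is almost certainly gut granule autofluorescence. These lysosome-related organelles glow across several channels, and their presence in siblings without the array shows that the signal isn't your reporter. Gut autofluorescence also rises with age, and a long-pass filter collects much more of it.

1. Switch to a band-pass GFP emission filter, around 500 to 550 nm or narrower.
2. Image L4s or day-one adults, unless age is the point of the experiment.
3. Measure a region around the nerve ring or particular cell bodies and subtract nearby background. Whole-worm intensity will mostly reflect the gut.
4. Image age-matched siblings without the array at identical settings for every condition, since stress and diet change the baseline. Work promptly after mounting, because dying worms fluoresce brightly in blue.

If you need old animals or neurons next to the gut, use a confocal, ideally with spectral unmixing. Your existing images may still be usable if you measure the head alone and it isn't saturated.

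If this is a full-length fusion, you may also see real GFP in the coelomocytes, which take up secreted protein, so leave those out of your neuronal measurements.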